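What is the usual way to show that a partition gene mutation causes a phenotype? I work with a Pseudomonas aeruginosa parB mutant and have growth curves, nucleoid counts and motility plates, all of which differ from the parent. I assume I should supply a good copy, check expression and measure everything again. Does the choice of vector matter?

Choose a vector that lets you replace the mutant allele completely, such as a suicide vector with sacB. Added copies are unreliable for this gene. Replicating plasmids can make excess ParB even uninduced, while a single-crossover integrant can show normal-looking ParA and ParB yet keep making anucleate cells and moving poorly. Dosage sensitivity is the likely reason, though it is unproven.

1. Integrate the wild-type region and save that strain as an intermediate.
2. Counterselect for the second crossover. Check by PCR and sequencing that the original locus is back, with no vector, duplicate or mutant copy.
3. Assay parent, mutant, integrant and revertant together, matching medium and growth phase.
4. Score roughly 1,000 cells to see the defect and 5,000 or more to support its disappearance. Test swimming and swarming individually, since faster growth does not establish rescue.

A recovered revertant ties the phenotype to the replaced region, whatever the added copy did. The integrant warning comes from limited, unquantified evidence, so step 3 may reveal partial improvement in yours.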